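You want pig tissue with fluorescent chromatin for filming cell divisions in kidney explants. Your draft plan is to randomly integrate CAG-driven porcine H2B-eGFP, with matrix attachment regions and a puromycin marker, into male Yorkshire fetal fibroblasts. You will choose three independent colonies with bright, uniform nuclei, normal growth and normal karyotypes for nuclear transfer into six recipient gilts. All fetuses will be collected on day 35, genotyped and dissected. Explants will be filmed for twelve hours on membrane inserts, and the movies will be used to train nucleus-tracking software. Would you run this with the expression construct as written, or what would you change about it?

We would lose this experiment if the kidneys were dark, if the reporter prevented development, or if it distorted the divisions we want to film. Darkness despite bright donor cells would most likely come from silencing at the insertion site during reprogramming and differentiation. That is possible with random integration, but CAG is broadly active, the matrix attachment regions help buffer position effects, and three independent colonies give us separate chances. Targeting a safe harbor would make expression more predictable, yet much of its advantage concerns a breeding line, and we are stopping at day 35.

Could choosing bright colonies give us a harmful histone dose? H2B-eGFP is generally well tolerated in chromatin, and normal growth and karyotypes argue against a substantial mitotic defect in these cells. Fibroblasts cannot guarantee embryonic tolerance, but nothing here points to toxicity, and a poor fetal yield would be readily explained by ordinary cloning inefficiency. Independent insertions also protect us against one disrupted gene sinking everything. A weaker promoter would sacrifice signal and demand more illumination over twelve hours, trading a speculative harm for a more direct one.

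We also have to consider whether the movies could mislead the software. Some variation in brightness between cell types is acceptable, even useful, for training, and we are not estimating native cell-cycle timing. The histone fusion stays on chromosomes after nuclear envelope breakdown, exactly when a soluble nuclear marker would disperse and lose the link between mother and daughters. At day 35, the developing kidney should provide plenty of divisions. Removing the puromycin cassette would require extra culture of primary cells with a limited lifespan, for little benefit at this endpoint.

We should run it with the construct as written, using the three colonies and six gilts as planned. I am fairly confident that the transgenic fetuses we recover will provide suitable tissue for the tracking movies.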